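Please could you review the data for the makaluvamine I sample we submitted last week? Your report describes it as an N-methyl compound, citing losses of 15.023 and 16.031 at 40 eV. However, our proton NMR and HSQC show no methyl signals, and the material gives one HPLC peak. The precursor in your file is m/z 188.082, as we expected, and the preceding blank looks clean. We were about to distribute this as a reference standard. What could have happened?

The N-methyl assignment is almost certainly wrong. Makaluvamine I can lose CH3 (15.023) and CH4 (16.031) at 40 eV despite having no methyl group, apparently by rearrangement of the core, although the mechanism is unknown. The report should not have relied on those losses, and most likely only it needs correcting.

An N-methyl group would give an obvious three-proton singlet and HSQC correlation. Also, m/z 188.082 fits protonated makaluvamine I, C10H10N3O+, whereas a methylated analogue would appear at 202.097, with fragments that retain the methyl also shifted by 14.016.

I can't inspect the raw file here, so two much less likely causes remain. One is that another ion was isolated alongside yours. A clean blank argues against carryover, but neither it nor one HPLC peak excludes a minor coeluting component of similar mass. The other is a processing error, such as attaching the wrong spectrum or calculating losses from the wrong precursor. Your fragments should be near 173.058 and 172.051, while 187.074 and 186.066 would point to a spectrum of 202.097.

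The quickest check is to open the original scan, confirm its sample identity, precursor and fragment masses, and overlay the precursor and fragment traces. Look in the full scan for other ions within the isolation window, and for 202.097. Only if something looks wrong, rerun a fresh aliquot with a 1 m/z window at 20, 40 and 60 eV on a shallower gradient. Fragments that still track 188.082 almost certainly come from your compound, while those that separate or disappear at 40 eV indicate interference, which calls for repurification only if it is significant.

Provided your shifts match published values for the same salt and solvent, nothing here undermines the identity, and I would distribute it with a corrected report. Note on the data sheet that both losses can occur without a methyl group, so recipients don't make the same mistake. Use quantitative proton NMR for the stated content, since HPLC misses water and counterions.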